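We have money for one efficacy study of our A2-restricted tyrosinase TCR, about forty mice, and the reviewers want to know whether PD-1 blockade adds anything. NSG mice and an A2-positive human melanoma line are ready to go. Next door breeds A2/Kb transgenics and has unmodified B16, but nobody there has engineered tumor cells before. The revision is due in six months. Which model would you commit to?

I'd commit to NSG mice and the human melanoma, using human TCR-transduced T cells. Engineering B16, validating presentation and excluding rejection could consume most of your six months. The transgenics would be better only if the reviewers explicitly require endogenous immunity. Otherwise, state that you are testing blockade on the transferred cells.

First confirm that the line is killed without added peptide, that IFN-γ induces PD-L1, and that your T cells express PD-1 after repeated stimulation. If the line fails, switch melanomas before spending mice.

Use four mice to check tumor take and a T-cell dose, then four groups of nine: control T cells or TCR T cells, each with isotype or anti-human PD-1. Randomize at 50 to 100 mm³. Reasonable starting doses are 2 to 5 million TCR-positive cells intravenously and 200 µg pembrolizumab or nivolumab intraperitoneally twice weekly, with any IL-2 support identical across groups. Aim for a cell dose that only slows growth, since cures leave no room to show added benefit.

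Make TCR with versus without blockade your primary comparison, and finish within about five weeks of transfer, before graft-versus-host disease is likely to confound it. Collect tumors for T-cell infiltration and PD-L1 staining so that even a negative result answers the reviewers.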